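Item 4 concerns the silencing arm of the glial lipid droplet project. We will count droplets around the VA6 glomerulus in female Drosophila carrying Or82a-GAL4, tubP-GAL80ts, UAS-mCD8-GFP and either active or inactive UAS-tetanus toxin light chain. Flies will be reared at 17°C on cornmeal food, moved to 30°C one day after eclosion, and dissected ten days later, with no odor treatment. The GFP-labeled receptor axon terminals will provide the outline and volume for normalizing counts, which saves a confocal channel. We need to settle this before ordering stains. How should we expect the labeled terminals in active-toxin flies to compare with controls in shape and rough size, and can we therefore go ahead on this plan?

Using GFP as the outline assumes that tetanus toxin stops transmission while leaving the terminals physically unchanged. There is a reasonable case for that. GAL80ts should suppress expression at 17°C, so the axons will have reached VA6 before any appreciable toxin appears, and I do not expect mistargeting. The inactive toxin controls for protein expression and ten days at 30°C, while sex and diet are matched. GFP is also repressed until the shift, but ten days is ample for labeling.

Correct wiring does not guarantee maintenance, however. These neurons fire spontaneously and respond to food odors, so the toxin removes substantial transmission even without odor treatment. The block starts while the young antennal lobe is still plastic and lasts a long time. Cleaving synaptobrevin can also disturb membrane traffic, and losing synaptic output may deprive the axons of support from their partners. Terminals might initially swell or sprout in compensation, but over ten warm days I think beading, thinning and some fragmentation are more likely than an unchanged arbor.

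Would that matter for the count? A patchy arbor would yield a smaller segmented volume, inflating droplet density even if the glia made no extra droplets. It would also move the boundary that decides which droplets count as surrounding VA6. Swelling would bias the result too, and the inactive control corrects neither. What if we had a perfect outline and still found extra droplets? Glia respond to injured axons, so we could not say whether silence or damage had produced them. We therefore need to limit the damage itself. The settings we control are temperature, which governs how much toxin is made, and duration, and our plan is generous with both.

That argues for cooler, shorter induction, but it cannot supply the numbers. Those come from limited experimental evidence on this toxin, as does the observation that older adults tolerate it better than newly eclosed ones. They are starting points, and looking at the GFP in a small first cohort will tell us whether they suit our flies.

On the present schedule I think active-toxin terminals risk being beaded, broken and probably smaller, so we should not proceed with it. We should age adults about eight days at 17°C and then give roughly four days at 27.5°C. Before committing to GFP as the outline, we should check in that cohort that terminals look intact and that output is blocked.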